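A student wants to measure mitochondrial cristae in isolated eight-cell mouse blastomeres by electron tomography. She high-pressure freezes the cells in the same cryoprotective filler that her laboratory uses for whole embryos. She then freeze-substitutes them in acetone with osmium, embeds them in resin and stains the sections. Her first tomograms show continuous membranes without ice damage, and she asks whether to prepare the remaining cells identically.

**When does borrowing a whole-embryo recipe harm tomograms?**

It does so when smaller cells are imaged frozen and unstained, because surplus cryoprotectant reduces protein contrast. Plunged blastomeres of this stage need just 2.33% each of DMSO and ethylene glycol, against 7.5% for embryos.

**Which detail settles her case?**

Her cells are freeze-substituted and embedded. Resin has replaced the original solvent, and heavy metals supply the contrast.

**How should she proceed?**

She should prepare the rest identically and measure the cristae. Weakening the filler would risk ice damage without improving the staining.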